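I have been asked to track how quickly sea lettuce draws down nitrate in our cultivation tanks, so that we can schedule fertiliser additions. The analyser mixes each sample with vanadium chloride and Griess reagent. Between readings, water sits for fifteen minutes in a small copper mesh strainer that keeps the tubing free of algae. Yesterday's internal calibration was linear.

That strainer has to go first. Vanadium reduces dissolved copper to Cu(I), which probably destroys the diazonium intermediate before colour develops. Interference starts around 2 µM copper, and a few millilitres standing against mesh can exceed that within minutes. I could read roughly a third low and overfeed the tanks. The internal calibration cannot warn me, because it bypasses the strainer.

I will fit a polyethersulfone filter in a plastic holder and change it regularly. Then I will run identical tank water through both intakes, including the fifteen-minute wait, and calculate percentage bias as 100 × (copper/plastic − 1).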